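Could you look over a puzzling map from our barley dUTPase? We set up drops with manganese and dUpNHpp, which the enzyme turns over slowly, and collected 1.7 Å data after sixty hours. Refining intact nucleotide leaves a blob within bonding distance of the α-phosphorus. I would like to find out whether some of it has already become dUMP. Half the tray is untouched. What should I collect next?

Such maps can arise when water inverts the phosphorus in some molecules, leaving a new oxygen along its line of approach. That arrangement may survive the loss of ordered metal and leaving group. Bottled dUMP may bind in a relaxed position instead, leaving your blob unexplained. So let the untouched drops age, unsupplemented, and collect until omit maps show that both outer phosphates have gone. Build that monophosphate from its density and refine it alongside substrate against the sixty-hour data. Only one enzyme supports this, so also collect a soak for comparison.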